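To learn whether cutting the protein HCF-1 helps the enzyme OGT add sugars to it, one needs an uncuttable version. Substituting the cleavage residue lowers sugar addition, but deleting the whole site hardly changes it. The altered site grips OGT more tightly and probably keeps it from its other work.

Asking how much a fly embryo's nerve cord needs blood cells in order to shorten raises a similar choice. Halting their migration gives a worse defect than having none, probably because the stalled cells go on secreting collagen in the wrong place. Both shortcuts leave something behind, whose remaining activity gets mistaken for the effect of a loss.

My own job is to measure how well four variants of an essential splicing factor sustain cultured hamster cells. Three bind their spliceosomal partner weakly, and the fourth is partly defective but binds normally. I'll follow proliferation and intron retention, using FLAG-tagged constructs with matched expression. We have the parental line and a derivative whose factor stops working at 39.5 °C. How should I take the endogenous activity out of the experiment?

Warming the derivative would be easiest, but it might leave the factor in the nucleus. Like the uncuttable site holding OGT, it could monopolise the partner, at the particular expense of my three weak binders. I'd blame them for splicing failures caused partly by their competitor. The fly case involves no such contest, though it points to the same remedy of verified removal.

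The evidence on temperature-sensitive residents is microbial and inconsistent between labs, so I have to test the idea here. I'll deplete the endogenous factor by RNAi against an untranslated region missing from my constructs, and confirm its loss on a blot that resolves tagged from untagged protein. Then I'll compare both readouts in depleted and undepleted derivative cells at 39.5 °C. Competition predicts that the weak binders improve while the fourth stays put. I'll retest apparent successes too, because if the factor self-associates, the resident could be propping them up.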